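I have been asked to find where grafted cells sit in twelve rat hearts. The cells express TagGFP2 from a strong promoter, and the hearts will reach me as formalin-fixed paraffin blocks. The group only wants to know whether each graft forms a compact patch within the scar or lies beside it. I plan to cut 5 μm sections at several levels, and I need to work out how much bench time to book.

My habit would be to immunostain every level, but that could cost me an overnight incubation to reveal patches that are already visible. Strongly expressed TagGFP2 and mScarlet can still fluoresce in vaccinia-infected mouse lung after two days in formalin and paraffin embedding. Antibodies give a brighter picture there, with much the same distribution.

Rat heart is another tissue, and results differ between labs, with even abundant reporters sometimes going dark. I therefore need three sections to begin with: an unstained one known to contain graft, its immunostained neighbour, and one from a scarred heart without the reporter.

I will treat the unstained graft section and the negative alike.

1. I will warm them at about 60°C only until the wax melts.
2. If wax lingers, I will try two 3-minute xylene changes, using a spare to see that the signal tolerates them.
3. I will pass them through 95% ethanol, 75% ethanol and distilled water, allowing about 3 minutes each.
4. I will mount them in aqueous antifade with DAPI, leaving out blocking, antibodies and heat retrieval. Retrieval may quench what is left.
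5. On the widefield microscope, I will get my bearings with DAPI, expose the brightest graft cells just short of saturation, and reuse those settings for the negative.

I want cell-shaped signal that clearly outshines the control scar and matches the stain. Anything that also glows red is probably autofluorescence. Should many stained cells be missed, I will need antibodies or frozen sections. Two blank results would send me back to check expression and the antibody.

Once the patterns agree, I will survey the hearts unstained, saving a neighbour at each level because a dark section cannot rule out a graft. I will book one small staining run now and reserve further runs for weak, blank or doubtful levels.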